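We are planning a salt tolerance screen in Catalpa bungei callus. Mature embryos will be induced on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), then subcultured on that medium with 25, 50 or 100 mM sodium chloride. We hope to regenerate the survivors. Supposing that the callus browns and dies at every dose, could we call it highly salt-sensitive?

Your readout is death, measured against a background medium assumed to keep the tissue alive. Whenever a customary background is itself unsuitable, its damage gets credited to the treatment, and even the mildest dose looks lethal.

In this case the salt would take the blame for the hormones. Mature C. bungei embryos on 2,4-D with little cytokinin make only brown callus, which dies on subculture without any added salt. The reason is unknown, and the evidence comes from one genotype, but you would probably overstate sensitivity and have nothing to regenerate.

Raise the callus in darkness on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), where a bit over half of explants should form green callus. Screen only green, compact pieces, on that medium, alongside a control with no added salt.

Don't reject survivors for being hard and green, since embryogenic tissue appears only after further transfers. Give them DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA under 16-hour days, then move yellow-green callus to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.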